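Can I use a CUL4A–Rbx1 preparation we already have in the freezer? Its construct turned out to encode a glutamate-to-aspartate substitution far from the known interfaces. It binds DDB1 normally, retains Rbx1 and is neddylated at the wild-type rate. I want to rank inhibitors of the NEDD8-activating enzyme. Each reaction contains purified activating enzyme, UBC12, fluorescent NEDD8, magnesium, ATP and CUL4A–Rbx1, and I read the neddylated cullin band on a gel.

Go ahead with that preparation, because you have already verified the activity your assay uses: it accepts NEDD8 at the normal rate.

Normal assembly and neddylation can mislead when they are taken as proof that a cullin variant degrades a substrate. There is limited evidence that even a conservative change can weaken the adaptor's binding to its target while sparing both. A degradation claim would therefore need recruitment measurements and ligase depletion in cells. Your reactions contain no adaptor or degradation target, and the readout ends at the cullin itself, so that defect could not affect your ranking.

Run a short time course and pick a point where product formation is still linear. Hold enzyme, ATP, solvent and preincubation time constant across each dilution series. Include vehicle, a reaction without ATP and a reference inhibitor such as pevonedistat. Subtract background, normalize the band to vehicle, and fit concentration–response curves from independent repeats. Note the substitution in your methods and describe the protein as competent for neddylation.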